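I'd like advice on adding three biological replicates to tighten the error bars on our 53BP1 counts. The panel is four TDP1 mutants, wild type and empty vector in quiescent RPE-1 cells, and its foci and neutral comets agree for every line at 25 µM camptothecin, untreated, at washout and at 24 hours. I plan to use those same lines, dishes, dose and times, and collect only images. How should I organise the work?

Keep the treatment and scoring identical to your existing protocol, and put all six lines in each replicate. Start the three replicates from separate cultures on separate days, so that the error bars reflect variation between experiments.

Foci alone would worry me if a line's clearance had never been compared with a physical measure of breaks. TDP1 H263A, for instance, can look nearly recovered by imaging while comets at a doubled dose show a severe defect. Your panel already has that comparison for each line, under exactly the treatment you are repeating, so foci are a suitable readout.

Fix cells at your three usual points, stain each replicate as a batch, and hold exposure and spot thresholds constant across its samples. Code the slides before scoring. Summarise foci per nucleus for each line and time within an experiment, and use those summaries as the replicates in your statistics.

A new mutant, drug or cell type would call for fresh comets, but you are adding none of these. Go ahead with the three imaging-only replicates.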